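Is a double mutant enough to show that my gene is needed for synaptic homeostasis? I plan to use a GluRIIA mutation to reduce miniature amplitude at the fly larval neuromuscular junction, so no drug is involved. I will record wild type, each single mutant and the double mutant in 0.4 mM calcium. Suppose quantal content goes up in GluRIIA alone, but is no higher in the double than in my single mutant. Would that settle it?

It would show a failure at 0.4 mM, but you also need all four genotypes at 1.5 mM calcium. With GluRIIA, potentiation is induced in the living larva, before you choose a saline. Your bath can still determine whether it is expressed. Loss of Pi3K68D spares induction, for example, yet gives a complete block in low calcium and full compensation at 1.5 mM. That behavior is unusual among homeostasis mutants, but your present design cannot distinguish it from a block that persists.

Change only the calcium. HL3 with 10 mM magnesium and two-electrode voltage clamp at both concentrations will work, and the clamp avoids nonlinear summation. Take quantal content as mean evoked amplitude divided by mean miniature amplitude. At each concentration, compare GluRIIA with wild type, and the double with your single mutant. Do not skip that single mutant at 1.5 mM, since its baseline release could be reduced there.

Recovery in the double means a calcium-sensitive defect. Claim that the gene is needed, over 0.4–1.5 mM, only if the double fails in both salines while GluRIIA alone compensates.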